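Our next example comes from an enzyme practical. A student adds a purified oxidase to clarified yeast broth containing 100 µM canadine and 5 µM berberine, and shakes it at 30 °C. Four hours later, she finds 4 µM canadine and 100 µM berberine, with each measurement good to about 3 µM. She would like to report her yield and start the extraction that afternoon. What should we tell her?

You may remember that a vanishing canadine peak can mislead us. When the oxidation is driven simply by heating broth, canadine goes within hours, while berberine can keep accumulating into the following day. Partly oxidized molecules probably account for the delay. The warning sign is a large gap between substrate used and product made, and the remedy there is to keep heating until the product curve is flat.

So let us see whether she has a gap. Her canadine fell by 96 micromolar. Her berberine went from 5 to 100, which is a gain of 95. Those amounts agree within the error of her assay. Essentially every molecule that left the substrate peak has arrived in the product peak, and no appreciable reservoir is waiting in between. Nor would we borrow a timetable from near-boiling broth for an enzyme working at thirty degrees.

We therefore tell her to go ahead. She divides the 95 she made by the 100 she started with, reports a net yield of about 95%, and extracts this afternoon. Another day could gain her only a few percent.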